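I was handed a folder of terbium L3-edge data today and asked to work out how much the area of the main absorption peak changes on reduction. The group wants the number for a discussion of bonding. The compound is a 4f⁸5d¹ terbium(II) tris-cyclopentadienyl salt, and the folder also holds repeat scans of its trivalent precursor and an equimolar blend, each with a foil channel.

Before integrating anything, I need evidence that the salt was still terbium(II) in the beam. Otherwise I could interpret a small area change as bonding when I had really compared two trivalent samples. Peak position won't reassure me, since the 5d electron should move it by only 0.2–1 eV. Asking for L2 data won't help either, because branching ratios are inconclusive here.

What I can use is the precursor's faint shoulder, which reduction removes. I'll align the foils, normalize, and take second derivatives on a common grid. I'll smooth everything equally, just enough for the precursor's shoulder to repeat between scans. I'm looking for a dip 2–3 eV below its absorption maximum, apart from the large dip belonging to the peak itself.

The blend should show a shallower dip, which tells me whether contamination is visible at this noise level. If the salt has none in comparably clean early and late scans, I'll integrate and describe it as predominantly divalent. If the dip grows in, I'll keep only the unaffected scans. One blend won't support a purity correction.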